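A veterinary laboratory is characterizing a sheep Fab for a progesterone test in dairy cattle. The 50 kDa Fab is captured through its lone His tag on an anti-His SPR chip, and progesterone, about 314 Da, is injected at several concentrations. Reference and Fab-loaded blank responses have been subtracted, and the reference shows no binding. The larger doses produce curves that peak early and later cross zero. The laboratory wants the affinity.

Response follows mass, so saturation with progesterone adds only 314/50,000, or about 0.6%, to the Fab signal. Losing 0.15% of the Fab therefore cancels about a quarter of the maximum response.

After subtraction, the response equals bound hormone minus any Fab lost beyond that in the blank. Binding can apparently cause such extra loss, which a global 1:1 model cannot represent. The phases therefore need separate fits.

Early in the injection, binding dominates, giving R ≈ Req × (1 − exp(−kobs × t)). Fit this only up to the plateau, excluding the decline. Since ideally kobs = ka × C + kd, the slope against molar concentration C gives ka.

Afterward, hormone leaves a depleted surface, giving R ≈ A × exp(−kd × t) + offset. Restart time at injection end and allow a negative offset. Then KD = kd/ka. If rates are unresolvable, fit pre-decline plateaus to Req = Rmax × C/(KD + C) for KD alone.

The mechanism is unproven and the offset approximate. Vary the windows and omit the highest dose, switching to biotin capture if estimates move or residuals curve.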